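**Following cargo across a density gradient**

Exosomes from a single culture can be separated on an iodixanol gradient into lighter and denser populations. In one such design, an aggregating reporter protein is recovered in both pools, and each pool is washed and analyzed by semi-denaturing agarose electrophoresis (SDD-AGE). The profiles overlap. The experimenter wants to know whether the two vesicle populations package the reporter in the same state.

An SDD-AGE profile records only what survives SDS and blurs the smallest assemblies, so overlapping pools may hold quite different oligomers. Stabilize these before lysis. Suspend equal amounts of vesicular reporter in PBS, expose them to 0.005% glutaraldehyde at 37°C for 15 minutes, and stop the reaction with Tris. Compare the band ladders by SDS-PAGE and western blotting. Give identical treatment to matching pools and lysate from cells whose reporter is entirely soluble. Those vesicles can smear while the lysate remains monomeric, which makes diffuse signal insufficient proof of aggregates.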